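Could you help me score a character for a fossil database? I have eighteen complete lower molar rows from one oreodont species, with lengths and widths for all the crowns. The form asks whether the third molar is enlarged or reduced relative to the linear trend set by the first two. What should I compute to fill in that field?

Plan on two entries, one for length and one for area, estimated as length times width. Changes in crown shape along the row can make identical teeth score as enlarged by one and reduced by the other, and neither has proven priority.

Using all eighteen jaws both times, find each jaw's (M3 − 2M2 + M1)/M1 and bootstrap the mean's 95% interval. Score intervals above zero as enlarged, below as reduced, and spanning zero as unresolved. Merge the entries only if they agree. Otherwise, keep both labeled and compare width ratios.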